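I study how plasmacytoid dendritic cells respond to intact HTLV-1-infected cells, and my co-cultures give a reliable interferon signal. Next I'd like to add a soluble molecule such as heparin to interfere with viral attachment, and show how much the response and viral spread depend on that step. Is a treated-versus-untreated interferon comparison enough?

No, and expect heparin to raise interferon. Virions lodged in the infected cell's surface matrix probably escape competition, while heparin may stick that matrix to the dendritic cell. A failure to inhibit therefore cannot show that attachment is dispensable.

Because the evidence is thin, titrate heparin within each donor. Count conjugates at 4–5 hours, measure interferon at 20–24 hours, and assay transmission independently, as it may not move. Use the envelope's receptor-binding domain as your blocker. If contacts and interferon both climb while TLR7 agonist responses hold steady, increased adhesion is the likely explanation.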